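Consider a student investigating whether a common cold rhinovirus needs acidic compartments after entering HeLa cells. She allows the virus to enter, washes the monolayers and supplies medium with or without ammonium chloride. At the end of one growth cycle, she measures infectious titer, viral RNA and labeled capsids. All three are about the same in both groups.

Such data can arise either because acidity is irrelevant or because early, sustained dosing conceals a sensitive stage. Cells may adjust to the drug, although this is unproven. The same concentration introduced during exponential growth can sharply lower all three measurements.

The student should therefore map her growth curve, then begin treatment in separate dishes after entry, before the rise, midway, at its end and on the plateau. She should harvest together and compute log10(treated/control) against equally handled controls. Acidification can be called dispensable only if no addition inhibits and the vesicles are demonstrably neutralized.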